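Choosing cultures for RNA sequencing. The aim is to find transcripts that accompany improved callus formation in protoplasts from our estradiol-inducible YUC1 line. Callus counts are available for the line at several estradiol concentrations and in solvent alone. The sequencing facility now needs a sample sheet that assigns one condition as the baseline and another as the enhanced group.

1. Hold the sample sheet. Leaky YUC1 may already enhance the solvent cultures, so using them as baseline could cancel the signal you want.
2. Repeat the counts with wild type receiving every treatment, including no estradiol, to expose that gain. Use three parallel isolations.
3. Include additions on day 0 and just ahead of first division, because timing can change which condition wins.
4. Define enhancement against matching wild type, allowing for isolation and multiple testing.
5. Sequence both genotypes in solvent and in the winning condition, so that changes caused by leakage remain visible.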